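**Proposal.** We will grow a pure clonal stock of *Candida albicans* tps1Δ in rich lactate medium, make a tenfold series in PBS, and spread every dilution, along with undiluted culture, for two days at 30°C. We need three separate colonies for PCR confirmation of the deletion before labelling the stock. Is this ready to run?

**Review.** Live cells are handled just before being assessed, which can leave its own mark on a result. In cotton seedlings, for example, bacterial delivery of a reporter also rouses wound genes, confusing measurements of normal activity. Your mutant may well be affected too, since it dies in PBS, apparently from hypoosmotic shock, and this can distort even normalized survival figures.

To mislead, however, those deaths must feed into the answer. You are asking for a genotype, and the survivors of a pure clone carry the same deletion as the cells that die. Run it as written, pick three colonies from whichever plate has them well separated, and include the usual wild-type and no-template PCR controls.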